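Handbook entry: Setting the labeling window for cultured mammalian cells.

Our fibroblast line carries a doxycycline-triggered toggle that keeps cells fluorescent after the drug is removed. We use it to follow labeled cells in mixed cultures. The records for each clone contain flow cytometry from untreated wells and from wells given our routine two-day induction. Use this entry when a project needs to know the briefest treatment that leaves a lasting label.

1. Vary dose and time together, because the routine dose may need severalfold longer than a stronger one. Pair 1, 2.5, 5 and 10 times that dose with 15, 30 and 60 minutes, several hours and two days.
2. Exclude doses that impair growth, since labeled cells must stay healthy.
3. Wash twice and count fluorescent cells after several doublings, so that temporary expression can fade.
4. Record the shortest adequate treatment beside each concentration, since it applies only there. Bacterial toggles can drop from hours to half an hour, but fibroblasts need their own measurement.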